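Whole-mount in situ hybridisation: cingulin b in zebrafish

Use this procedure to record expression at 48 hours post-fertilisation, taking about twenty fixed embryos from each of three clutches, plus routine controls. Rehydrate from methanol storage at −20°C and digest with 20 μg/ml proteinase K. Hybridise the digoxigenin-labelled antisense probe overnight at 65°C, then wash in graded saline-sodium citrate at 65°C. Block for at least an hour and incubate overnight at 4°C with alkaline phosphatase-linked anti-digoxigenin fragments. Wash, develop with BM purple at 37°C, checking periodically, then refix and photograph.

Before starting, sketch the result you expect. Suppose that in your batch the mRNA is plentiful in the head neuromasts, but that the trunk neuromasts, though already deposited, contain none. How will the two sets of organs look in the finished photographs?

Purple precipitate forms wherever active alkaline phosphatase remains, so the question is whether trunk neuromasts could hold enough enzyme without any target mRNA. Neuromasts do have endogenous phosphatase activity, which can stain them in lightly fixed fish. Here, however, they spend roughly sixteen hours at 65°C, normally in formamide, whereas this kind of enzyme is largely inactivated within tens of minutes at that temperature. Very little should survive, and the antibody's enzyme is added afterwards.

Probe or antibody could also stick to these exposed organs. To erase the contrast, that would have to rival the signal from an abundant transcript, roughly tens to hundreds of copies per cell, each binding probe with many digoxigenin labels. Hot washes and blocking usually keep background far below that. Plentiful mRNA should give colour within roughly one to a few hours, while background generally takes much longer. Prolonged development could narrow the gap as the head signal saturates, but periodic checking and the routine sense control guard against this.

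Proteinase K could strip superficial cells if left too long, although digestion timed for this stage should preserve them. Both sets of organs lie in the skin and are only tens of micrometres across, so reagent access should be similar.

Expect the head neuromasts to appear as distinct purple spots or small rosettes around the eye and ear. The trunk neuromasts will be unstained and hard to distinguish from the surrounding skin, with no matching row of purple dots along the flank. Any black or brown melanophores there are pigment. Stop development when the head signal is clear and the sense control is still pale, and use differential interference contrast or a nuclear counterstain if you want to show that the unstained organs are present.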